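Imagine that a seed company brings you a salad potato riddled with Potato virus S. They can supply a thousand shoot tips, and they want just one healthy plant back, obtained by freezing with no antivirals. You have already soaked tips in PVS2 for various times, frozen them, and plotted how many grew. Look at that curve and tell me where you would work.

Most of you chose the summit, where infected cells probably survive nicely too. Move left, to shorter soaks, and you lose plants while keeping the virus. Move moderately right and you still keep it. Go to the far right, around 135 minutes at 22°C, and adjust until only 3–5% of frozen tips form shoots. You must still freeze them, because the soak won't cure them on its own. Spend hundreds of tips to get a handful of plants. The evidence here is sparse, so test each one, and test again after greenhouse growth.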